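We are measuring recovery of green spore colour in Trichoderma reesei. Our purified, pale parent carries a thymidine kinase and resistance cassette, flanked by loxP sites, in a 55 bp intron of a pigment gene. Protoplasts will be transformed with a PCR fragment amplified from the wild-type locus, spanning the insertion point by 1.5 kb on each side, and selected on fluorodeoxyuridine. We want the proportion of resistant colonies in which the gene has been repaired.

Colonies will be scored by direct comparison with wild-type colour. That standard can undercount events when Cre removes a cassette from a short intron, because the remaining loxP may impair the gene despite intact splice signals. Such experiments are better built with the insertion just upstream of the start codon, although the evidence is limited, varies among labs and needs checking at each locus.

Our repair uses homologous recombination with wild-type DNA. It replaces the cassette and both loxP sites with the native intron, leaving no extra bases. The existing strain is therefore suitable, and repaired colonies should develop normal colour.

We will grow resistant isolates alongside the wild type and pale parent, and score them once the wild type has fully sporulated. The estimate will be the number of green isolates divided by all resistant isolates scored, with a binomial confidence interval. A transformation without DNA will reveal background resistance and any wild-type carryover. As a routine check, we will sequence the locus in several green isolates and test pale ones for the retained cassette.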